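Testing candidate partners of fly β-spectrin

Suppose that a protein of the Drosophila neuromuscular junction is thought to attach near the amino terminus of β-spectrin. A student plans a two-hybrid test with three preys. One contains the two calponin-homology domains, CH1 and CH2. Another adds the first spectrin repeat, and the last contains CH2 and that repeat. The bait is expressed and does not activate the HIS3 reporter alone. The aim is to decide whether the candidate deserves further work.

All three preys contain the whole of CH2, including its first helix. In mammalian β-spectrins, that helix can suppress binding even after CH1 is removed. Three negative results could therefore be the same false negative repeated. The panel needs a prey that begins inside the domain.

Locate the helix by aligning the fly protein with mouse βII-spectrin, where a start at residue 169 retains it and a start at 185 removes it. Begin one prey at the equivalent of 185 and continue through the linker and first repeat. Pair it with a prey that differs only by restoring the helix. Keep the complete region as the third construct if CH1 binding is plausible.

Compare growth over 0–200 mM 3-aminotriazole, with low steps of 1, 2, 5 and 10 mM, because weak and strong pairs can look alike without it. Much greater tolerance after helix removal suggests inhibition, provided the weaker prey is expressed.

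An opened fold may be sticky, so also test bait point mutants and an equivalently truncated paralogue. The effect in flies is a prediction from homology, which the matched pair will test.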